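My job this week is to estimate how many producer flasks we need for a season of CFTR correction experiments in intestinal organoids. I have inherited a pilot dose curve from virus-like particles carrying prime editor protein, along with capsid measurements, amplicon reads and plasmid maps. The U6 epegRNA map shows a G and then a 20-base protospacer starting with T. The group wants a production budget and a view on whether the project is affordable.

I could read a dose off the pilot curve and multiply, but that would price the project around a 21-nucleotide spacer. In particles, the added G can cut editing by a factor of roughly three to five at some targets. The likely reason is poorer loading of an epegRNA that is already in short supply, with no ongoing expression to make up the deficit. I might call the project unaffordable because of one dispensable base.

So the budget has to wait for a guide comparison. First I will make the plain 20-mer, T included, and a second 20-mer consisting of G plus bases 2–20. I will sequence the promoter junctions to rule out a G contributed by the vector or cloning scheme. All versions should share any feasible silent substitutions for escaping mismatch repair. If our system includes MS2 coat protein, each gets just one MS2 hairpin, in scaffold stem-loop 2.

Next I will produce and concentrate these in the same run as the extended version. Replicate organoid cultures will receive matched particle titrations, with sequencing about three days afterward. My measure will be indel-free corrected reads over all aligned reads, and I will rank the guides before the curves flatten.

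If none is adequate, I will supply guide plasmid or editor plasmid to a transfectable culture with the same target a day before treatment. A response to guide alone would indicate a guide shortage. I would follow that with RT-qPCR spanning spacer and 3′ extension, expressed per particle by capsid ELISA.

Then I can use the best curve to calculate flasks = particles per culture at our required editing level × number of cultures / recovered particles per flask.

I must not simply divide the old estimate by five. Editing does not scale linearly at high doses, and the benefit is documented at only a few sites in cultured cells. Ours could gain little.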